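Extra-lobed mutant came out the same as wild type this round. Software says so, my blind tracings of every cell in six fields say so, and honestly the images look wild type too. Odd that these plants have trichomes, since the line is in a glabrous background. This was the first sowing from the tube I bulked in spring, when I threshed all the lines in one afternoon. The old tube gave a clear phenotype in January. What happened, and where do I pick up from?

Your spring tube most likely contains the wrong seed, through a swap, mislabeling or carryover at threshing. Trichomes on a supposedly glabrous line are independent evidence that these plants aren't your mutant, and your tracings have already cleared the software.

The other candidate is outcrossing. Pollen from a hairy wild type would give F1 plants with trichomes and normal cells, assuming both mutations are recessive. Arabidopsis mostly selfs, though, so that usually produces a few odd plants, unless you bulked from a parent that was already a hybrid. Growth conditions can weaken a lobing phenotype, but wouldn't explain the trichomes.

To tell these apart, sow about 100 spring seeds and score the first true leaves. All hairy suggests a swapped tube or the wrong parents, roughly a quarter glabrous suggests a hybrid parent, and other proportions suggest mixed seed. For a quicker answer, genotype eight to twelve of your current plants for the lobing mutation. No mutant allele means the wrong seed, while heterozygotes point to a cross.

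Either way, pick up from the January tube. Sow some now, keeping a reserve, alongside the spring seed and the glabrous parental line, and stratify for two to three days. Confirm that the plants are glabrous, extra-lobed and homozygous, then bulk from several, sleeved and harvested individually. Thresh one line at a time over fresh paper, clean the sieve between lines, and label each tube before filling it.

If the old seed is gone or won't germinate, look for glabrous plants in the spring batch, genotype them and check that their progeny breed true. Failing that, request the line again from its source.

Set this round's data aside as a stock problem, and mark the spring tube so nobody else uses it. Check the other lines from that afternoon too, because if this was a straight swap, your mutant is sitting in one of their tubes.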